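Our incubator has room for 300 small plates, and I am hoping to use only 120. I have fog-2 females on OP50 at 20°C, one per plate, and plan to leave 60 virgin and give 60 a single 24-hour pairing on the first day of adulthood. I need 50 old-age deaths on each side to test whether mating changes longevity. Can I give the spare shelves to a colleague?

Only about 40–45% of such females may die of old age. Virgins seldom dry out, but over half can rupture through the vulva. Brief mating largely prevents that, yet internal hatching then takes about half. Sixty would give you roughly 25 usable deaths, so keep the shelves. Start 50/0.40 = 125 per group, plus extras for failed matings. Record each loss by cause, and also compare lifespans with rupture and hatching counted as deaths. Experience differs among labs, so confirm your retention with a pilot run until all have died.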